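Assays of the copper enzymes called LPMOs are meant to measure how well they cut polysaccharides. Phosphate may be included just to steady the pH. With some of these enzymes, however, it slows activation and shortens working life, so the final yield partly reflects the choice of buffer.

Ion mobility mass spectrometry has a related difficulty in measuring protein shape. Ammonium acetate is supplied as a volatile buffer, but its ions weaken the attraction between oppositely charged stretches of a disordered protein, which opens out. Although the chemistry differs, each method surrounds its subject with so much of a helper substance that the subject behaves differently.

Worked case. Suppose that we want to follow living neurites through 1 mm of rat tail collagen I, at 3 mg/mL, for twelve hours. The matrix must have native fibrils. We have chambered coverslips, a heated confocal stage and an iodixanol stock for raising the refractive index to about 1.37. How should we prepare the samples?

Reaching that index takes about 22% w/v iodixanol, some seventy times the mass of collagen. Such an excess can shift any process governed by weak forces. Iodixanol thus corresponds to the buffers, and fibril assembly to enzyme activation or chain compaction. In bovine collagen, just 3% can prevent gelation at 37°C, an effect reversed by removal. Rat tail collagen is untested, but premixing may well leave the neurons without a scaffold.

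A buffer can often be diluted, whereas dilution here would sacrifice the index match. Covalent crosslinking tolerates iodixanol but cannot be assumed to give fibrils. We therefore change the order of addition.

First pilot untreated, premixed and set-then-soaked gels without cells. Judge them by tilting, since index matching itself reduces cloudiness. If soaked gels last twelve hours, cast the cells without iodixanol and set for 30–60 minutes at 37°C. Overlay with isotonic 22% medium, exchange it two or three times at roughly hourly intervals, check viability, and image in that medium.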